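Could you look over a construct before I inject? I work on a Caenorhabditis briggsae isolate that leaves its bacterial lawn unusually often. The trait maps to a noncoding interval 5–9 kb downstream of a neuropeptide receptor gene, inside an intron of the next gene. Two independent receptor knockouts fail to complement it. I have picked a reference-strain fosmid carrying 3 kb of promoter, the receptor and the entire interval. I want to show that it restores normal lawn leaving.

Your variant lies inside the neighboring gene, which suggests that the receptor is regulated from a distance. Your cross reveals only where the strains differ. Essential elements they share could lie much farther out, including upstream, where you have just 3 kb. That fosmid could therefore fail even with the right gene.

1. Begin with overlapping fosmids reaching roughly 25–40 kb beyond each end of the receptor and covering the whole neighbor. They can recombine within the array.
2. Inject each at about 10 ng/µL with a fluorescent marker.
3. In parallel, make lines with each fosmid alone, a compact receptor construct and the marker alone, which can itself alter behavior.
4. Assay at least three independent lines per mixture, at least three times each.
5. If only the combination rescues, trim each end, and check that disrupting the receptor abolishes rescue. If nothing rescues, extend the span or add complex genomic carrier DNA.

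Those distances come from one C. elegans locus, so your trimming will have to establish what C. briggsae needs.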